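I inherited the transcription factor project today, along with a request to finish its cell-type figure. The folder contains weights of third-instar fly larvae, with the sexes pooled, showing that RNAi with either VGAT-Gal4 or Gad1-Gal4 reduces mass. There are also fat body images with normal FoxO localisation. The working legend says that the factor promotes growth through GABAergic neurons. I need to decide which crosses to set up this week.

My legend assumes that both drivers hit the same neurons. But the usual lines differ in larvae, and both include GABA-negative cells. VGAT-Gal4 also covers the insulin-producing cells (IPCs), while Gad1-Gal4 leaves them alone. Since IPCs regulate growth, I could be looking at two separate effects.

Does the FoxO result help? It cannot exclude them, as IPCs seem to affect size through more than insulin-like peptides.

So I'll start reporter crosses for Ilp2 and GABA staining, covering the age when growth first lags, plus an Ilp2-Gal4 knockdown. The decisive animals will carry VGAT-Gal4, the hairpin, Ilp2-LexA and LexAop-Gal80. I'll compare knockdowns with matched controls, with and without that protection, and separate the sexes this time.

I don't yet know that this factor acts in IPCs. Full recovery would implicate them, and none would send me elsewhere. Before reading partial recovery as a second site, I must see the protein restored in IPCs, because protection is sometimes incomplete.

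Until a GABA-validated intersection supports more, my legend will say "required in Gad1-Gal4-expressing cells."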